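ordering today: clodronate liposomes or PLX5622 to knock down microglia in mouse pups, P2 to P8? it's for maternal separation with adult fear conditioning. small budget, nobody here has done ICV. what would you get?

I'd get PLX5622 powder and dose the pups directly. With nobody trained in ICV, missed ventricles and lost litters could easily eat any savings on clodronate, and the injection adds anesthesia and brain inflammation to a stress experiment. Skip the chow, since pups this young don't eat it and delivery through milk is hard to control, especially with separation.

Start with a pilot at 25 and 50 mg/kg IP once daily, in about 10 µl/g through a 30G or finer needle. Ask the supplier for a formulation with minimal DMSO, and order those ingredients today too. At the higher dose, each pup needs roughly 1 to 1.5 mg for the week, so 100 mg covers about 50 pups with waste. Depletion takes a few days, so begin at P1 if the earliest separations matter.

Use two litters, including vehicle littermates, and count Iba1 cells in amygdala and hippocampus at P4 and P8. Take the lowest dose that gives around 80% depletion with normal growth. Microglia repopulate within a week or two of stopping, so your window will extend past P8. Peripheral macrophages are affected too.

Daily dosing is itself an early life stressor and can blur your separation effect. Keep it brief and identical across groups, and include some undosed litters in both rearing conditions if you can. Split drug and vehicle within litters, mark pups with paw tattoos, and count the litter as your unit for separation.

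If the quote is too high, PLX3397 is often cheaper, though it also inhibits KIT and FLT3. Clodronate is better if you need a quick, local depletion or can't accept daily handling. In that case, plan on about 1 µl per side, buy matched control liposomes, and practice with dye first. You'd also want saline and uninjected groups in both rearing conditions, since microglia engulf even empty liposomes, which might add a second challenge to separation.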